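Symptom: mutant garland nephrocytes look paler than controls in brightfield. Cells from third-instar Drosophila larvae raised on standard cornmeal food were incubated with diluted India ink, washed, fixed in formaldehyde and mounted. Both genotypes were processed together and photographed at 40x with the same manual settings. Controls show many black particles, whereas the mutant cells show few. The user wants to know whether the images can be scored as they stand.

Pale nephrocytes can be misleading when the tracer is silver. Inclusions formed after silver nitrate feeding may be merely yellowish, and they need an equal UV exposure, around 10 seconds from a mercury lamp through a DAPI cube, to turn brown before photography. These larvae ate ordinary food, however, and the tracer is India ink. Its carbon particles are black already and have no light-dependent colour to develop. No UV step is needed, and the images can be scored in the usual way.

1. Confirm that the background is evenly lit and not saturated, and that the illumination and condenser settings matched between genotypes.
2. Check that the images cover the depth of each cell. If only one plane was taken, return to the slides and collect a series at fixed spacing, since particles lie at different heights.
3. Examine cells of both genotypes that received no ink, to establish what the background looks like.
4. Code the file names, and outline intact cells by their shape without regard to how much ink they contain.
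5. Use the individual planes to distinguish particles inside a cell from those stuck to its surface. Exclude loose clumps by the same rule in both groups.
6. Apply one threshold to all images, and divide the ink-covered area by the cell area so that smaller cells are not mistaken for less active ones.
7. Average the cells from each larva, and compare genotypes with the larva as the unit of replication. Repeat the experiment on independent dissections.

If the difference persists, report that the mutant cells accumulate less ink under these conditions. Should you need to know whether endocytosis in general is reduced, follow up with a short fluorescent dextran pulse, because the entry of particles also depends on their size.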